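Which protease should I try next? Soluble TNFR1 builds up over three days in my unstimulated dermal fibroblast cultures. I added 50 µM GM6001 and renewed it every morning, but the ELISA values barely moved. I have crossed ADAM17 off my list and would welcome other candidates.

Such readings can arise even when ADAM17 is responsible, because GM6001 can miss slow, unstimulated shedding despite daily renewal. Evidence for this is narrow, so check your own fibroblasts. Make stable knockdowns with two independent shRNAs, verify depletion before and after collection, and calculate 1 − (knockdown ÷ non-targeting control) from soluble TNFR1 per cell. Separately overexpress TIMP-1, TIMP-2 and TIMP-3, since suppression by only TIMP-3 supports ADAM17. If both shRNAs lower release, keep your candidate. Cross it off only if strong depletion leaves release unchanged, with an interval excluding a meaningful decrease.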